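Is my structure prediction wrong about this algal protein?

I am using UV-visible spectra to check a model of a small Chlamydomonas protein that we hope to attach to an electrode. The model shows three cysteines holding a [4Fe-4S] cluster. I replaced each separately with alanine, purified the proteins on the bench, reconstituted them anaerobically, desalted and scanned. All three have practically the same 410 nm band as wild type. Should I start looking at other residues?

Scan fresh preparations before reconstitution, keeping air exposure equal, and divide each variant's A410/A280 by that of wild type. Excess iron and sulfide can probably refill a site missing one ligand, so a protein that purifies with half the usual cluster may look normal afterward. Also make the three doubles and the triple, check their folding, and look for progressive loss before and after reconstitution. Use the reconstituted triple to estimate nonspecific absorbance. Evidence for such tolerance comes from few proteins, but these comparisons will test yours before you abandon the model.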